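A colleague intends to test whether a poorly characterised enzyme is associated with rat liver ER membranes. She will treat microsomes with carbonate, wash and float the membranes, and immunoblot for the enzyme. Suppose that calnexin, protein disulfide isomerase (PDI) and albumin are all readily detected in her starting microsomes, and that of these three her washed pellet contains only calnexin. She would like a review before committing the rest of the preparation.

The usual approach treats survival of a carbonate wash as membrane association, which goes wrong if soluble contents survive too. This happens in the casein-filled organelles of lactating rat mammary gland, where a little luminal β-casein stays behind and can even float with membranes. For those organelles, a pH 7.4 saponin buffer containing NaCl, EDTA, DTT and Tween 20 clears the cargo more completely.

Her liver pellet has the pattern that justifies carbonate. Calnexin shows that membranes are recovered, and the loss of PDI shows that the lumen has been opened. Most importantly, albumin, the abundant secretory cargo, has gone as well. PDI alone would not have settled that point. She can proceed as follows.

1. Reserve some untreated microsomes, and keep everything cold with protease inhibitors.
2. Extract the remainder under the conditions used for the marker blot, including the same ratio of protein to buffer. A typical treatment is 100 mM sodium carbonate for 30 minutes on ice.
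3. Pellet at 110,000 g for an hour, retain the supernatant and wash the membranes as before.
4. Suspend them in 2 ml at 60% sucrose, beneath 2 ml of 40% and 0.5 ml of 10% sucrose, all in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl and 2 mM EDTA. Run the gradient at 35,000 g for 15 hours.
5. Take 1 ml fractions from the top and blot them with the input, supernatant and pellet for the enzyme and her three markers. Look for enrichment in the upper three fractions over those beneath, since the third overlaps the load.

If the enzyme floats with calnexin, she can report it as membrane-associated. Nothing in this preparation calls for a different buffer, and I recommend that she go ahead with carbonate as planned.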